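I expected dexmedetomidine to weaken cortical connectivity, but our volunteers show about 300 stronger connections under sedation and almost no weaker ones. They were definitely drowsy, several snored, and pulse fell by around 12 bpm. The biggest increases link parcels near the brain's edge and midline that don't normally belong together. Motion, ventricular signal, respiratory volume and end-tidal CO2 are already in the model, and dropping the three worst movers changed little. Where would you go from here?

I'd suspect residual physiological artefact, given the location and uniform direction. Spatially structured noise can survive your regressors, mimicking increases and masking decreases. Check these in order:

1. Run spatial ICA per run, inspect components in both states, and regress out the noise alongside your confounds. Compare results with and without ICA, reporting disagreements as pipeline-dependent. ICA can also remove signal, so substitute phase-randomised copies of its regressors. If they reproduce its effect, suspect nonspecific signal loss.
2. Snoring suggests partial airway obstruction, causing breath-locked motion and CO2 swings that belts and nasal sampling measure poorly. Compare carpet plots with raw respiratory traces, then reanalyse steady breathing periods, matching duration across conditions.
3. Cardiac effects are missing from your model. If you recorded pulse waveforms, add RETROICOR and convolved heart rate, and check whether the affected parcels border venous sinuses.
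4. Drifting arousal produces widespread BOLD fluctuations, which spatial ICA misses. Compare global signal amplitude between conditions.

The quickest screen, needing no recordings, is rerunning with aCompCor, with and without global signal regression. The latter creates some decreases mathematically, so watch whether the edge and midline pattern disappears.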